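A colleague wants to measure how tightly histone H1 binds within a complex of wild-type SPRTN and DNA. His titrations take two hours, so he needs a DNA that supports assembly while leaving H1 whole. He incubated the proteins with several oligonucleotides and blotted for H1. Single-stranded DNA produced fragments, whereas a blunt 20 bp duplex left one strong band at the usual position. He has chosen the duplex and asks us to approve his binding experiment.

The binding experiment depends on H1 staying whole, and this blot cannot establish that. Short blunt duplexes can activate SPRTN, mainly to remove about 2 kDa from H1's C-terminus. The remainder keeps roughly nine tenths of its mass and most epitopes, so it can pass for the original protein. The single-stranded control proves only that deeper cuts are visible. He could end up reporting an affinity for a changing mixture of whole and shortened H1.

Before titrating, he should test the duplex as follows.

1. Attach a single Cy5 to a cysteine at H1's extreme C-terminus, and remove free dye thoroughly. An internal or N-terminal dye would stay with the shortened protein and hide the cut.
2. Combine 2 µM SPRTN, 1 µM H1 and 2.7 µM duplex in 150 mM NaCl at pH 7.4 and 30°C. Sample from time zero to two hours.
3. Include reactions without DNA, without enzyme and with catalytically inactive SPRTN. Purify the duplex so that leftover single strands cannot explain any cleavage.
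4. Separate the samples on a Tris-Tricine gel, keeping the front on it, and scan the full lanes before staining.
5. Treat any product that accumulates above the controls as activation, even a lone band near 2 kDa. Confirm that full-length fluorescence falls as it grows.
6. Normalize full-length signal to time zero and fit F(t) = P + (1 − P)exp(−kt), with plateau P. The initial rate is k(1 − P). Record fragment sizes and SPRTN autocleavage separately.

If the peptide appears, he should use catalytically inactive SPRTN for the titrations and state that the affinity belongs to that variant. If he prefers to try another DNA, he must repeat this check in his actual binding buffer, since activation cannot be assumed to carry over between lengths, topologies or salt concentrations.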